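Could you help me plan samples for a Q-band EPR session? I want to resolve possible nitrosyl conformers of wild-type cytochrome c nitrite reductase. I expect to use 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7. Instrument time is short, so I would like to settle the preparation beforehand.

Your enzyme is the wild type, which forms a six-coordinate nitrosyl within a minute using weak reductant and no NO donor. An active-site variant that slowly makes a five-coordinate nitrosyl behaves differently: adding the donor DEANO at 30 minutes and waiting another hour doubles or triples its signal, to about full occupancy. That benefit has not been established for your protein. The treatment might also shift the populations you want to resolve, so test it optically first.

1. Fill two capped anaerobic 1 mm cuvettes with 10 µM enzyme, 2 mM nitrite and 20 µM reduced dye. Start scanning immediately.
2. At 30 minutes, give one 300 µM DEANO and the other an equal volume of its solvent.
3. Scan for another hour, subtracting dye and nitrite contributions. Watch 423 nm for six-coordinate nitrosyl and 375–380 nm for five-coordinate.

If DEANO clearly adds nitrosyl, use 1.8 mM at your EPR concentration, freeze at the plateau and keep an untreated tube for comparing conformers. Otherwise, optimize the time or amount of dye and make your samples without donor.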